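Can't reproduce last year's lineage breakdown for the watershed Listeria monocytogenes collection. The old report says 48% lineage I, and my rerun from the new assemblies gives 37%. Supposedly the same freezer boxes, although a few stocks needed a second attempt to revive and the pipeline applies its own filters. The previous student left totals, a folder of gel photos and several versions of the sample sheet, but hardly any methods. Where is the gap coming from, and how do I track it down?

My best bet is that you're counting different isolates, after revival losses, pipeline filters or sample sheet changes. Next is a method difference: the gels suggest lineage was inferred from serogroup PCR, which can count lineage III or IV isolates with IIb or IVb patterns as lineage I. Swapped or mixed stocks come third.

Compare denominators first, then list each isolate's freezer position, gel call, revival outcome, QC status and new lineage. Find which sheet reproduces 48%, and compare only isolates present in both years.

If the gap disappears, recover or resequence the dropouts. If it remains, serogroup the discordant assemblies in silico. Agreement with the gel points to the old lineage inference, while disagreement calls for restreaking and retyping several colonies. If the lanes are untraceable, report your figure with its denominator and method.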